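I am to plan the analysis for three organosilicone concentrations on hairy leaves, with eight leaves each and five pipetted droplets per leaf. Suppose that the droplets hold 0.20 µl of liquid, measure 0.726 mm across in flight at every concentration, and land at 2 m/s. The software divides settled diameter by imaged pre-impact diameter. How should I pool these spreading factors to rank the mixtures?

Before pooling ratios, I want to know whether treatment moves their denominator, since averaging never removes a systematic shift. A plant hormone sensor's fluorescence ratio, for instance, can dip at the shoot tip's centre for unknown reasons, even without its hormone-responsive tag.

My equivalent would be trapped air, which is commoner with more surfactant and can swell pipetted droplets until a good spreader scores badly. That requires the imaged droplet to be larger than its liquid alone would make it. But for 0.20 µl, (6V/π)^(1/3) is 0.726 mm, exactly the diameter in flight for all three mixtures. My denominator represents the liquid faithfully.

I will therefore use the ordinary spreading factors as exported. I will average the five droplets on each leaf, treat the eight leaf means as replicates, and rank the concentrations by their means, with confidence intervals.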